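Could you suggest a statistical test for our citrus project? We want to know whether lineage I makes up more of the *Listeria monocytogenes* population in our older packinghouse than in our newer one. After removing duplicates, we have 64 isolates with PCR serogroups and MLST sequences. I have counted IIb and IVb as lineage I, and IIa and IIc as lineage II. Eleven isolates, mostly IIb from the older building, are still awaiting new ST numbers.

A test run today could show an excess of lineage I that is really lineage III. Some lineage III strains have ORF2819 and so type as IIb. That lineage can be abundant in one packinghouse and scarce in another, and your new types are concentrated in one building, so errors may not cancel out.

Settle the counts first. Use database lineages for established STs. Among the eleven, those sharing six alleles with a member of a recognized clonal complex normally share its lineage. For the remainder, align the concatenated MLST genes with references representing all four lineages and compute a neighbor-joining tree. Let clear clustering override the serogroup, which stays as a separate variable. Obtain genomes where support is poor or the genes disagree, leaving those isolates unconfirmed meanwhile.

Do not move all eleven into lineage III or apply a correction factor. IIb still usually means lineage I, and no general misclassification rate is established.

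Then tabulate building against lineage I versus all others, apply Fisher's exact test, and report both proportions with confidence intervals.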